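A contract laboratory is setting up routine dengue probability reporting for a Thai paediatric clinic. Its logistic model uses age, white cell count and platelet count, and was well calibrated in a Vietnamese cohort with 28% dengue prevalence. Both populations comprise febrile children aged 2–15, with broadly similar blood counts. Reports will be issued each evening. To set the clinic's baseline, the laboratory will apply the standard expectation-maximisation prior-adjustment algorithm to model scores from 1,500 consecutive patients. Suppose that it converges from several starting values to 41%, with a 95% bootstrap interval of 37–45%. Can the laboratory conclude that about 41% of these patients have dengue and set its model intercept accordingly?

I need to work out what the 41% measures. The algorithm sees no diagnoses. It finds the mixture of dengue and non-dengue patients that best explains the scores, taking each group to look as it did in Vietnam. Good calibration there is necessary, but I also need the predictor distributions within each diagnostic group to carry over to Thailand.

I am not worried about numerical failure, since several starting values agree, and 1,500 consecutive patients limit sampling noise and selection. But the bootstrap repeats the same assumption in every resample, so its interval says nothing about bias from that assumption.

Should the two groups look the same in both places? The age range matches, which helps. However, non-dengue fever is a mixture of illnesses that varies with place and season. Chikungunya, influenza and scrub typhus can lower white cell or platelet counts, and a larger share of such children would be read as extra dengue. Counts in dengue itself also fall over the first several days, so a clinic seeing children later would produce higher scores at the same prevalence. Nothing stated establishes matching illness days or alternative diagnoses.

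Do the broadly similar blood counts rescue this? They describe the pooled populations, whereas I need similarity within each diagnosis. Indeed, if the overall distributions are close, the estimated rise of 13 percentage points rests on a modest shift in scores, which either of those differences, or an offset between analysers, could supply. Resetting the intercept would add about 0.58 to every child's log odds, multiplying the odds by 1.8, so an error would reach every report.

I would not conclude that 41% have dengue or set the intercept from it, because the risk of mistaking a different patient mix for higher prevalence is real and unmeasured. I would obtain reference diagnoses, using PCR or NS1 with appropriate serology, for a few hundred consecutive clinic patients, then fit the intercept and check the calibration slope against those results.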